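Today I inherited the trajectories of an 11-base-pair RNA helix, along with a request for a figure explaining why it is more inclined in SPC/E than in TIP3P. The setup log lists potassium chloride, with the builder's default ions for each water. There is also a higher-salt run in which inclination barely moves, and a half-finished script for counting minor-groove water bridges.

Before finishing that script, I need to look at those defaults. Each water gets a different potassium radius and well depth, so I have two changed variables. The SPC/E potassium tends to occupy the major groove and phosphates more, which makes it my leading suspect. Bridges could simply follow the helix shape.

Does the higher-salt run clear the ions? It does not, because inclination plateaus once enough charge is compensated, while still depending on the ion parameters.

I will build SPC/E with TIP3P's ions and TIP3P with SPC/E's ions, purely as diagnostics, keeping the boxes and ion numbers matched. I will average the central seven pairs and use replicates to measure noise. Within each water, I will subtract inclination with TIP3P ions from inclination with SPC/E ions. The mean of those differences is the ion contribution, and the rest of the original gap is water's.

My figure will put inclination beside the number of K⁺ within about 3.5 Å of RNA for all four systems. Until I see both follow the ions, I can only call that explanation likely.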